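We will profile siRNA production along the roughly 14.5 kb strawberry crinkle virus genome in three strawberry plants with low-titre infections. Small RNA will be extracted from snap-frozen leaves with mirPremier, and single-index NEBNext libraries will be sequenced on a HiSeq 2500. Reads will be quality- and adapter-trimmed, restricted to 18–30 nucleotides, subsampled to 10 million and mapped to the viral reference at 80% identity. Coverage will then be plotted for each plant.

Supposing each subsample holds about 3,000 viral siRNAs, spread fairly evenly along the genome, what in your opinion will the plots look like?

I'll start with the real signal. Three thousand reads of about 21 nucleotides over 14.5 kb give roughly fourfold coverage, counting both strands. Alone, that would make a low, ragged band with occasional gaps.

But I also have nearly ten million other reads, mostly plant miRNAs, siRNAs and fragments of rRNA and tRNA. Could enough match by chance to matter? Just 0.03% would equal the viral total. At 80% identity, a 21-mer is allowed four mismatches, so about half a million of the four trillion possible sequences match each site. With 29,000 sites across both strands, I get roughly a 0.3% chance of a random 21-mer mapping somewhere. That rises to about 1% for 20-mers and falls to 0.01% for 24-mers. Depending on the length distribution and the aligner's seeding, I'd roughly expect thousands to tens of thousands of false alignments, rivalling or exceeding the real ones.

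Those reads won't spread evenly, because small RNA libraries contain some sequences in enormous numbers. One matching plant fragment or leftover library oligonucleotide making up only 0.01% of the subsample would stack 1,000 reads on one spot. All three plants share their abundant RNAs and library chemistry, so these stacks would also look convincingly reproducible.

I therefore expect plots dominated by a few narrow spikes, about one read wide and perhaps hundreds to thousands deep, largely at the same positions in each plant. The true coverage will be flattened against the baseline, and the spikes will resemble siRNA hotspots. I'd remove reads matching strawberry nuclear, organellar and kit sequences, then remap with zero or one mismatch, ideally to each isolate's consensus. I'd also run a virus-free strawberry library through the same pipeline. False spikes should appear there too, while stricter mapping should leave shallow, mainly 21–22 nucleotide coverage on both strands.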